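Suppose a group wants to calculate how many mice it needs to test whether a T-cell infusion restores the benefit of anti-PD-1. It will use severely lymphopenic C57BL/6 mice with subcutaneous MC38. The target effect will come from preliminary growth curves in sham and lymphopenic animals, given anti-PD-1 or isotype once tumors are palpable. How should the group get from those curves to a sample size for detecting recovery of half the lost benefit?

Establish a setting in which lymphopenia costs some benefit before calculating any sample size. The need follows from how the target effect is built.

Over a period of roughly exponential growth, each mouse supplies a slope of log volume against time. For each host, define B as the mean isotype slope minus the mean anti-PD-1 slope. The lost benefit is D = B(sham) − B(lymphopenic), which corresponds to the host × treatment × time interaction.

The rescue experiment crosses infusion or vehicle with antibody or isotype. With n mice per arm and a slope standard deviation s, its four-arm contrast has variance 4s²/n. Detecting D/2 with 80% power at a two-sided 5% level requires D/2 ≈ 2.8 × 2s/√n, giving n ≈ 125s²/D².

Halving D therefore quadruples n. Just-palpable MC38 can respond in both hosts, putting D near zero. Advanced tumors can respond in neither, with the same consequence. Obtain a useful D as follows.

1. Prepare hosts with 200 µg intraperitoneal anti-Thy1.2, thymectomy one week later and six weeks of recovery. Check for blood T cells under one-fifth of sham levels.
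2. Test antibody against isotype in intact mice at one site and several sizes, including just palpable and 100–200 mm³. Responsiveness at larger sizes varies between laboratories.
3. Estimate D at the largest responsive size. Keep that setting if D is reproducibly positive, and raise the challenge if both hosts benefit equally.
4. If advanced tumors resist in controls, implant 100,000 cells subcutaneously in the thighs of fresh cohorts. At 100–150 mm³, give 12 Gy locally and 4 mg/kg cisplatin, then 10 mg/kg antibody or isotype 2, 5 and 8 days later. Inject the drugs intraperitoneally.
5. Count blood T cells before and after chemoradiotherapy, require a clearly positive B(sham), and estimate D again.

Whether infusion will repair the deficit remains to be tested. Size and run that test in the setting that separates the hosts, limiting its claims to blockade after chemoradiotherapy if that was used.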